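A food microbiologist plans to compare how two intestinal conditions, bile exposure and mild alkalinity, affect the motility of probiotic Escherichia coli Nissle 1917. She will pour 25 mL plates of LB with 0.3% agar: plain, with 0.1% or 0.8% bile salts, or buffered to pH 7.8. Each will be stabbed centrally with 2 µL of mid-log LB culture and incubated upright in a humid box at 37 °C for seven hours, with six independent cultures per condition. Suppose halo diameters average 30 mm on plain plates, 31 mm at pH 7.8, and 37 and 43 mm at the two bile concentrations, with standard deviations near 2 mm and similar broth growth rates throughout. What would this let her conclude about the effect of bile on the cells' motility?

The differences are too large to be noise: gains of 7 and 13 mm, with standard deviations near 2 mm and six cultures each, are convincing and rise with dose. Faster growth can enlarge a halo, but the similar broth rates make that an unlikely explanation. A small alkaline shift from the bile salts also looks inadequate, since pH 7.8 alone adds only 1 mm.

The harder step is going from a wider halo to more motile cells. Soft agar works well for comparing strains in the same medium, where every cell meets the same gel and the same surface. Here the treatment is mixed into that medium, and it is a detergent. At 0.8%, there is more bile salt than agar by weight. Bile salts lower surface tension and improve wetting, which can help bacteria spread across a moist plate without any change in their swimming, and they might also alter the gel's resistance.

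Does stabbing remove that concern? Cells swimming within the agar should care little about surface tension, so it helps. But part of a 2 µL inoculum can easily well up onto the surface, the box is humid, and a diameter does not distinguish a surface film from a submerged front. The dose response cannot settle it, because a physical effect could also grow with concentration, and the alkaline plates contain no surfactant to control for it. So this alternative survives, although nothing given shows that it occurred.

A biological response is also plausible, since an intestinal organism may well change its flagellar activity or chemotaxis in bile. The trouble is that either explanation could produce these same diameters, so more replicates would not separate them. Observing the cells away from the agar would help.

She can conclude with confidence that bile salts increase Nissle's spreading on these soft agar plates in a concentration-dependent way, while pH 7.8 has little effect. Whether the cells themselves become more motile remains open. Before claiming that, she should grow them in broth with and without bile and track their swimming under the microscope, measuring speed, tumbling and the motile fraction.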